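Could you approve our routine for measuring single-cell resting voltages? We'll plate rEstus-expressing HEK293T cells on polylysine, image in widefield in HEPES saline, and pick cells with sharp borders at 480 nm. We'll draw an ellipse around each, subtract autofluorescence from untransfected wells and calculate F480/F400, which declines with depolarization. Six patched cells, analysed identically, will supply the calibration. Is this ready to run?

Look at what each ellipse includes: you are collecting from a whole object to learn about one part. Other parts that respond will make your target seem to contribute more than it does. People labelling virus-like particles face this when contaminating vesicles take up most of the dye and the bulk reading suggests success.

Your equivalent of those vesicles is sensor within the cell, presumably in endosomes and Golgi. It doesn't track surface voltage, and can be strong at 400 nm while scarcely visible at 480 nm, so sharp borders are no assurance. It pushes ratios toward depolarization. Your patched cells absorb only their average contamination, leaving cell-to-cell differences disguised as voltage.

Change the regions before you run, because autofluorescence subtraction cannot remove internal sensor. Follow just the rim in the 480 nm image, reject stretches next to 400 nm spots, and measure both channels within that one band. Do likewise for the six patched cells, and confirm that their individual calibration curves nearly coincide.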